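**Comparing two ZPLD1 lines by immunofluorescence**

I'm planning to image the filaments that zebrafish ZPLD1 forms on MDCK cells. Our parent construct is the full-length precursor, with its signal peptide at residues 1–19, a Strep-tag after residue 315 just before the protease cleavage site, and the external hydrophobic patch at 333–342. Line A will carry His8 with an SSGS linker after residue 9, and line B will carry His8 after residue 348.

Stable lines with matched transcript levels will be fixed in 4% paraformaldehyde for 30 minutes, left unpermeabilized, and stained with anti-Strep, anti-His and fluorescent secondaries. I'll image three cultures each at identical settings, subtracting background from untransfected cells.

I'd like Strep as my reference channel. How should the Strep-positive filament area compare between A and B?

Using a shared tag as a reference assumes that both proteins reach the surface equally well. Tagging near the N-terminus is routine for cytosolic proteins, whose first residues are often dispensable, but this precursor needs them for secretion.

In line A, insertion after residue 9 places twelve polar residues in the middle of the 19-residue signal peptide. That splits the hydrophobic core required for entry into the endoplasmic reticulum, and neither remaining fragment is likely to work efficiently. Protein left in the cytosol would be degraded or inaccessible in unpermeabilized cells, regardless of matched transcripts.

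In line B, the tag could disturb cleavage or assembly. However, it lies six residues beyond the hydrophobic patch, leaves both patch and cleavage site intact, and is separated from the polymerizing portion on cleavage. A major defect is much less likely.

Strep-positive filament area should therefore be far lower in A, probably near background, while B should resemble the parent. Strep cannot serve as an equal reference between these lines. The tag in A should be moved a few residues beyond the signal cleavage site after residue 19, with the parent stained alongside to confirm that filament formation is restored.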